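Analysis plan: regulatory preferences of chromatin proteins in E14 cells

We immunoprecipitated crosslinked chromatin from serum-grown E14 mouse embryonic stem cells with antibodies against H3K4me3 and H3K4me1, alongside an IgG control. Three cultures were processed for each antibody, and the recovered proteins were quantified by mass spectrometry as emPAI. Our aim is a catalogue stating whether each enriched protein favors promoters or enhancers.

Each provisional call (promoter if H3K4me3 is higher, enhancer if H3K4me1 is) will carry its H3K4me3/H3K4me1 ratio. All PRC1 and PRC2 subunits will be flagged as unreliable by name. Recovery reflects all the chromatin a protein occupies, and Polycomb spreads around repressed promoters, where both marks can be similarly low. We therefore expect near ties, with PRC2 tipping toward false enhancer calls, which we will annotate as possible binding around repressed promoters. Replicate agreement will not lift the flag. Because supporting evidence is limited, we will inspect both marks across published Polycomb domains.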